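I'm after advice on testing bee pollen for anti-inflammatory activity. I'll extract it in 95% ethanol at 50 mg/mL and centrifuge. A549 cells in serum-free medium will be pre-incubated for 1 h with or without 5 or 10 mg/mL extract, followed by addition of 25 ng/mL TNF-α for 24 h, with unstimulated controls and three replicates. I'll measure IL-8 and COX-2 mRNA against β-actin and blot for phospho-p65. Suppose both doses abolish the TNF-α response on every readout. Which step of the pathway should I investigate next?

I'll start with what enters the well alongside the pollen. Reaching 5 or 10 mg/mL from a 50 mg/mL stock takes a tenfold or fivefold dilution. With no drying step described, that leaves 9.5% or 19% ethanol on the cells for 25 hours. Cultures usually tolerate about 0.5%, and a few percent can disturb signalling. These concentrations, roughly 1.6 and 3.3 M, should damage membranes and kill most cells, especially without serum. Evaporation would be too slow to save them.

Would the controls reveal this? Unstimulated wells don't match the solvent, and normalising to β-actin doesn't establish viability. Dying cells cannot phosphorylate p65 or induce IL-8 and COX-2, so I would expect every readout to collapse with ethanol alone.

I wouldn't investigate any pathway step yet, because the likeliest reading is solvent toxicity. I would dry the extract, weigh it and redissolve it so that final ethanol or DMSO is about 0.1–0.5%. Then I would test roughly 10–500 μg/mL against matched vehicle, with and without TNF-α, checking viability by cell counts or ATP, since pollen polyphenols can reduce MTT directly. If suppression persists in healthy cells, I would next examine IKK phosphorylation and IκBα degradation about 5–30 minutes after adding TNF-α.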